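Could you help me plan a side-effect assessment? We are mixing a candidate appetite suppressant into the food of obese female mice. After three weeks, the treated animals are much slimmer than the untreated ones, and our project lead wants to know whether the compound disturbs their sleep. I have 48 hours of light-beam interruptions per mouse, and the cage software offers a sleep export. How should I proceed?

Arrange EEG/EMG for both arms and base your sleep conclusion on that. The export infers sleep from stillness, which can miss the surplus sleep of diet-induced obesity at 20, 30, 40 and 50 seconds alike. Your arms could therefore look equal while sleeping differently. Dietary changes can also move sleep independently of activity.

Write up your existing counts as locomotion, per mouse, by phase and two-hour window, saying that sleep remains undetermined. The evidence comes from males and doesn't cover drugs, so test the export against simultaneous EEG in each arm and phase.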